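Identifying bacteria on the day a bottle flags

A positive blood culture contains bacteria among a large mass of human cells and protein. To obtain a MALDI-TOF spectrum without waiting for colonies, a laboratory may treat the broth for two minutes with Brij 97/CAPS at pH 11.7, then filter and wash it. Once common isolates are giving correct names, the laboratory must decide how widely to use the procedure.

Suitability must be established species by species, because wall structure is an unreliable guide. Thick-walled Cutibacterium acnes can fail completely, and Neisseria meningitidis frequently fails, reportedly because lysed cells wash through the filter.

Since results differ across laboratories, verify this on site. Seed each target into bottles containing blood, include an Escherichia coli control, and compare direct identification with colony identification. Investigate repeated misses by filtering equal blood-free suspensions after buffer or saline treatment. Where only saline permits identification, use colonies from untreated broth until a gentler preparation is validated.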